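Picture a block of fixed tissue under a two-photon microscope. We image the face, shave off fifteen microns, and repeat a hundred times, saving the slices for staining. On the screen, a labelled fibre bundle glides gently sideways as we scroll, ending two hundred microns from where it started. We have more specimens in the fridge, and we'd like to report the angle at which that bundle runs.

Most of you would divide two hundred by fifteen hundred, take the arctangent, and announce nearly eight degrees. But a perfectly vertical bundle gives that same answer if the image slips two microns per cut. You'd never notice it between neighbours, and the stage coordinates wouldn't show it. Register tissue to tissue, and you risk removing the real slope along with the false one.

We need something whose shape we know. Slice a sphere anywhere, and the circles all share one lateral centre. So, for the next specimen, stir fluorescent agarose beads into the embedding medium. Make them about ninety microns wide, to span several cuts, and visible in every microscope you'll use. You want a few hundred per plane, and at least twenty for affine registration.

Next, segment them in each stitched plane, perhaps with a U-Net and watershed. Fit a radially symmetric profile for the centre, its uncertainty sigma, and the radius. Discard bad fits and unlikely sizes. Link nearest neighbours in consecutive planes, keeping beads that appear in at least two physical sections.

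Now give every plane an unknown offset. For each bead shared by two planes, take its change in x and subtract the change in offset. Square that, and divide by the sum of the two squared sigmas. Add up all those terms and find the offsets that minimise the total, holding one plane at zero. Do y likewise. Your corrected angle is arctan[(Δy − Δd_y)/Δz], where d is the offset.

What about the saved slices? Their bead patterns identify them, even shuffled or flipped. Align them roughly, then fit affine transforms from their bead centres to the corrected volume.

Finally, check that held-out beads stand straight, and plot the offsets with error bars against depth. Does the trend follow the blade? Drift may reach a few hundred microns along one axis, but that figure comes from one instrument, and the blade is only the likely culprit.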